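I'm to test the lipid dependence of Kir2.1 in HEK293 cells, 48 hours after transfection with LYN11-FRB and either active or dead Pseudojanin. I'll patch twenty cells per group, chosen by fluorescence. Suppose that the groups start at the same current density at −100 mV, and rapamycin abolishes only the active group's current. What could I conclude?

I'd be treating "not yet recruited" as "doing nothing". Residual activity spoils that assumption when the target is sensitive enough to feel it. Unrecruited Pseudojanin with its anchor can nearly wipe out KCNQ1/KCNE1 current, for example, though reports conflict and each system needs its baseline checked.

Would this channel be feeling it? Its starting density would then be below the dead group's, and here they match, as expected for Kir2.1. The denominator is sound, with nothing further to add. I'll compare the ordinary after/before ratios with the time-matched dead controls, and would conclude that the current requires the phosphoinositides that Pseudojanin removes.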